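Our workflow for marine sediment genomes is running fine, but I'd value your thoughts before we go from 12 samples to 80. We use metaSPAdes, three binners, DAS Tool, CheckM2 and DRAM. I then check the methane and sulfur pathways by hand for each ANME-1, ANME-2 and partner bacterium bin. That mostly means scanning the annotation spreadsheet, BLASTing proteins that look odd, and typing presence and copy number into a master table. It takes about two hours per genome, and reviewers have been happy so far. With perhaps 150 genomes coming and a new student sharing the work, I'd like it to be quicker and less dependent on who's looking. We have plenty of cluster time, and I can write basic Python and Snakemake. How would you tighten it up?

I'd turn your manual checks into a Snakemake step and review only the exceptions. List the target genes once, search them with KOfam and custom HMMs at fixed cutoffs, and have Python write the master table.

Flag borderline scores, unusual lengths, contig ends, missing subunits and abnormal depth, since doubled depth can reveal collapsed copies. Classify McrA and DsrAB with reference trees, and search contigs and unbinned sequence with tblastn before calling anything absent. In ANME-1, a lone 1.4 kb mcrA between integrases may be a second copy, so search after mcrG for an uncalled mcrA fragment before recording copy number.

Test it against your curated genomes from the first 12 samples, then freeze the software and database versions. Run everything, but concentrate manual review on dRep species representatives at 95% ANI.

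Finally, score the same five genomes independently with your student and turn disagreements into written rules. Keep manual overrides in a separate file so reruns preserve them.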